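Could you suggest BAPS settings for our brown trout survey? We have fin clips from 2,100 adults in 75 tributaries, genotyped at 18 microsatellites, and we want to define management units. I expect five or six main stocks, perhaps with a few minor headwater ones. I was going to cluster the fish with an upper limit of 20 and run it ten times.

That limit also makes the starting partition coarse, so all ten runs could miss the same headwater stocks. Cluster whole tributaries first and note the best log marginal likelihood. Then cluster individuals, keeping the fish, loci and model identical. Any grouping of tributaries is also a grouping of fish, so a lower score exposes an incomplete search. Raise the limit into the hundreds, trying 100, 300, 600 and onward with replicates, until you match or beat the tributary score and gains cease. If supported, also start from the tributary partition.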